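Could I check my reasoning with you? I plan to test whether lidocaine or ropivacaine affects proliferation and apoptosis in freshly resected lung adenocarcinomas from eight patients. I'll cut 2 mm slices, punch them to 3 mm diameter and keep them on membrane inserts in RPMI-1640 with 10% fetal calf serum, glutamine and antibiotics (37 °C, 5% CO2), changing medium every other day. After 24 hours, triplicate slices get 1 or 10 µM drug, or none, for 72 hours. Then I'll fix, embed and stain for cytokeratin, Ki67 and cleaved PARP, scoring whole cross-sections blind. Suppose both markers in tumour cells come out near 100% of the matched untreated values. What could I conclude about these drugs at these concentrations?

A result near 100% is informative only if the untreated tissue can still respond, so my main concern is its condition after four days. Thin slices can last that long, but yours are 2 mm thick. Without perfusion, oxygen typically reaches roughly 0.2 to 0.3 mm into cellular tumour tissue. Even with every surface oxygenated, that could leave half or more of a 2 by 3 mm cross-section hypoxic. Loose, airy tumours may fare better, but I would expect a surviving rim around an arrested or dying core.

That is enough to change the interpretation. Ki67 would fall in both arms, leaving little proliferation to inhibit, while culture-induced apoptosis could swamp a modest drug effect. Necrotic cells can also retain cytokeratin without staining for cleaved PARP. Scoring whole sections mixes these cells with responsive ones, and normalising hides the damage: 2% Ki67 against 2% reads as 100%, just as 30% against 30% does.

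Drug access worries me much less. Both drugs are small and membrane-permeable, and 72 hours should allow ample penetration. Serum binding will lower free concentrations somewhat, but is unlikely to abolish exposure.

You could therefore conclude only that neither drug detectably changed these markers at 1 or 10 µM in explants that were probably substantially compromised. The drugs may well be inactive at these concentrations, but this result would not establish it. I would cut slices about 300 µm thick and first compare untreated tissue fixed at resection, 24 hours and 96 hours, using absolute Ki67, cleaved PARP and necrotic fractions. Then score viable tumour separately and include a positive control such as cisplatin or staurosporine. If untreated slices keep proliferating and the positive control works, values near 100% would argue against a substantial direct effect over 72 hours.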